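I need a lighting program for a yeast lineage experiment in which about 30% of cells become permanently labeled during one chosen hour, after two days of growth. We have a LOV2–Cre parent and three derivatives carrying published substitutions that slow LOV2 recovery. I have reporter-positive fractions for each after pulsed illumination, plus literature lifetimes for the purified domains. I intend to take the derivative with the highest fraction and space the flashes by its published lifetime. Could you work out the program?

First establish which derivative still switches. Recovery mutations often increase dark activity, so your highest scorer could be labeling cells throughout those two days, which would ruin the lineage timing. Support for this is narrow and other labs' findings vary, so test your own strains.

1. Grow all four for the full duration at one temperature, with and without light. Reject leaky or unresponsive derivatives, even if only the parent remains.

2. Measure the conversion ceiling. Report dark fractions separately from induction, (light − dark)/(ceiling − dark).

3. Test survivors at 10- and 60-second periods with 10–50% illumination. Published lifetimes can greatly exaggerate the change within a fusion.

4. Model the active fraction as dp/dt = kon(1 − p) − koff·p, with kon about one per second in bright light and zero in darkness. Set R to R0 times the binomial probability that at least x of four subunits are active. Fit koff and R0 for each strain using induction = 1 − exp(−∫R dt). This assumes saturated DNA sites and negligible leak.

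5. Choose pulses predicting an induction of (0.30 − dark)/(ceiling − dark). Check that the choice holds across values of x, then confirm it experimentally.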